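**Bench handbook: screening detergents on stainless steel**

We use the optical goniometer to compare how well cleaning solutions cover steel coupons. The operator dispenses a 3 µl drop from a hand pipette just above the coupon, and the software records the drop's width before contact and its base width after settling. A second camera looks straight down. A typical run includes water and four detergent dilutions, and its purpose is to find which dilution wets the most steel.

Most people would first divide base width by initial width and choose the highest value. However, pipetted detergent can hold bubbles that swell the initial width, so a stronger solution may score lower while wetting more steel.

1. Keep liquid volume and release height constant, because both affect spreading.
2. Measure the overhead area A at a fixed time after settling, and rank by it. This step matters most, because it avoids the inflated denominator.
3. If you need a ratio, use √(4A/π)/Dₗ, with Dₗ = (6V/π)^(1/3), or 1.79 mm here. Air cannot enlarge a diameter calculated from liquid volume.
4. Inspect detached drops for bubbles, since the evidence comes from limited leaf work and your detergent may differ. Where the imaged diameter D₀ exceeds Dₗ beyond water's scatter, estimate the air fraction as 1 − (Dₗ/D₀)³.
5. Weigh a batch if large drops appear clear, because the pipette may be overdelivering.
6. Rank again using only bubble-free drops, because bursting can add coverage.
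7. Record the gain between successive dilutions, because extra detergent may add little.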